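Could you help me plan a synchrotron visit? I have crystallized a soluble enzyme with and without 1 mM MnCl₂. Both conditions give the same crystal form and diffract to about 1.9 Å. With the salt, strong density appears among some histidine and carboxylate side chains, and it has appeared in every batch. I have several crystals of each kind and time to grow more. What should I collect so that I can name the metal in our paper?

Most people would collect above and below the manganese edge, see the peak jump, and stop. However, a site split equally between manganese and zinc still jumps about threefold there. Zinc generally binds these ligands more tightly and can arrive with reagents, labware or protein. It may be the main occupant even when the site reproducibly requires MnCl₂, so reserve time for its edge too.

1. Before traveling, grow extra crystals with 10 µM ZnCl₂ alongside the 1 mM MnCl₂. Avoid millimolar zinc, which may precipitate the enzyme. An empty site with dilute zinc alone would not rule zinc out.
2. Take emission spectra at about 12 keV from your original crystals of both kinds. These tell you which metals are present, though not where.
3. Scan the edges of zinc and every other candidate. On one crystal, collect low-dose anomalous data at 6.50, 6.60, 9.60 and 9.70 keV. Add 7.07 and 7.17 keV if iron appears.
4. Make anomalous difference maps using the same phases and resolution. Heights in σ depend on noise, so convert them to A = f″(S) × site peak / mean sulfur peak. Use well-ordered sulfurs, with f″(S) of 0.8 near the manganese edge and 0.4 near the zinc edge.
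5. Estimate occupancies as q(Mn) ≈ [A(6.60) − A(6.50)]/3.4 and q(Zn) ≈ [A(9.70) − A(9.60)]/3.4. Use these differences because manganese still scatters at the zinc edge.
6. Measure a zinc-supplemented crystal in the same way, and check that zinc's relative signal rises.

If both edges jump, report a mixture with approximate occupancies. Name one metal only if adequate data show no jump for its competitors, and otherwise call the assignment provisional. How often zinc intrudes is not established, and these measurements will not reveal its source or which metal binds in the cell.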